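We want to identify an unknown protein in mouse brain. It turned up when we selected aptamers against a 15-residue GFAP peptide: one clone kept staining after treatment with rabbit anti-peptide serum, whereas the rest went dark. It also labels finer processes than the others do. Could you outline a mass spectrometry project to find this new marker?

Your unknown protein could be GFAP, so settle that before booking instrument time. A peptide this long can carry two epitopes, and the serum may recognise just one. Differences in epitope exposure could explain the finer processes, so compare patterns after heat retrieval.

Immobilise the serum antibodies on protein A. Prepare washed beads with and without peptide (3 µM, one hour), then offer them your clone (1 µM, one hour), washing three times after each incubation. Release the DNA with 0.15 M NaOH, add equimolar HCl, and count copies by qPCR. A high ratio of peptide-loaded to unloaded recovery, absent for a blocked clone, indicates that aptamer and antibody fit together.

Then see whether a 50-fold molar excess of recombinant GFAP, premixed with 250 nM aptamer and present throughout, suppresses staining without affecting an unrelated aptamer. Immunoblot a brain pull-down for GFAP too.

Concordant results remove your present grounds for claiming a new marker. If the tests fail with working controls, or knockout brain still stains, submit replicate aptamer and scrambled-control pull-downs for mass spectrometry.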